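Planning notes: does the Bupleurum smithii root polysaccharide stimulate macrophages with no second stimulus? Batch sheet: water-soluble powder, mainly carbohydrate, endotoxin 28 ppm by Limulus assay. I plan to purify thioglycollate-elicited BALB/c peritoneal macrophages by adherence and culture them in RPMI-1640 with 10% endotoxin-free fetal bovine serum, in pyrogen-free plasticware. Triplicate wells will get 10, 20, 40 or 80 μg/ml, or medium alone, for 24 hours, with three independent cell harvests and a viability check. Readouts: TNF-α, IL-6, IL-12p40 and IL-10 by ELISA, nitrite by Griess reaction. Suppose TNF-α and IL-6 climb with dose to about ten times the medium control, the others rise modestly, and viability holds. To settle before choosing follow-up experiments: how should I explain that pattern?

The figure to convert first is the endotoxin content. At 28 ppm, the powder carries 28 ng per mg, so your four doses deliver 0.28, 0.56, 1.12 and 2.24 ng/ml, or roughly 3–22 EU/ml. Elicited macrophages commonly respond to LPS at around 0.1–1 ng/ml, especially with serum supplying LPS-binding protein and soluble CD14. Your series therefore spans a range where endotoxin alone could raise TNF-α and IL-6 tenfold, with smaller changes in the other readouts and no loss of viability. Clean serum and plasticware cannot help, because the contaminant arrives with the sample and rises with its dose.

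The Limulus figure could be inflated if the preparation contains β-glucans, which trigger the assay's factor G pathway. However, it would need to be too high by roughly a hundredfold to make endotoxin negligible, and nothing on the batch sheet establishes that.

I would describe the pattern as activation by the preparation, plausibly due largely or entirely to endotoxin. It would not show that the polysaccharide acts without a second stimulus. Before any mechanistic work, remeasure endotoxin with recombinant factor C and a spike recovery control, and run LPS alone at matching activity. Then test the preparation with polymyxin B and after endotoxin removal, checking carbohydrate recovery and confirming that each treatment abolishes the effect of spiked LPS. TLR4 blockade would not distinguish the two, since polysaccharides may use that receptor too. Only activity that survives verified endotoxin depletion should be credited to the polysaccharide.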